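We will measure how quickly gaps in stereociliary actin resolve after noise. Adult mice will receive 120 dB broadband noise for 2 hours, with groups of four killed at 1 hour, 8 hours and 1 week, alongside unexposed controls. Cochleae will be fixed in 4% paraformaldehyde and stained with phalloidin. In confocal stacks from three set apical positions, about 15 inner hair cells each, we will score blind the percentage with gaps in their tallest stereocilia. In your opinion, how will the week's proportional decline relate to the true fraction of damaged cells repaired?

The decline measures repair only if cells leave the gap-positive group by mending, so I would first consider other ways out. A damaged cell could die, or its broken stereocilium could be shed, leaving a bundle that scores as clean. To explain most of a large decline, such losses would have to approach the number of cells that had gaps. Your exposure can kill outer hair cells, especially basally, but apical inner hair cells are comparatively resistant, so their death should contribute little. Shedding is harder to exclude, and counting tallest-row stereocilia per bundle in the same stacks would show whether it matters.

The preparation could also create apparent gaps. Paraformaldehyde preserves phalloidin binding well, although methanol in some formalin stocks can impair it. Detergent opens membranes without ordinarily cutting holes in a fixed, crosslinked core, while dissection and coverslip pressure can bend or snap stereocilia. These effects should be similar across groups and would mostly add a background, which your unexposed controls measure. Noise-weakened cores might break more readily, but that would still reflect damage.

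Finally, phalloidin reports accessible binding sites, and cofilin-coated filaments stain poorly even when present. However, this small probe penetrates stereocilia readily, and a sharp noise-induced interruption most plausibly marks a disrupted core. Restored staining is reasonable evidence of structural repair, though it does not establish recovered stiffness or hearing.

I expect the week's proportional decline to approximate the true fraction repaired, provided you subtract the control level. For illustration, a fall from 25% to 8% against a 5% background means 85% resolution, whereas the raw figures suggest 68%. Use the 8-hour group to check that gaps had peaked by 1 hour, and report cell and stereocilia counts alongside. If those hold steady, you can read the decline as the fraction of affected cells that repaired all their visible gaps.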